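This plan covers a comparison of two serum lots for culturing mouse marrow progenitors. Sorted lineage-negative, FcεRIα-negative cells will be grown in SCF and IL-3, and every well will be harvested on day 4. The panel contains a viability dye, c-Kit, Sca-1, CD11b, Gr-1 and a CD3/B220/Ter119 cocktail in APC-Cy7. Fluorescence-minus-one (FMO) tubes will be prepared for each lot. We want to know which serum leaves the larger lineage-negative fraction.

Boundaries will be set on the FMO tubes. Such gates become misleading once mast cells build up in IL-3, from about two weeks onward, because those cells bind antibodies nonspecifically and look dimly positive. Our cultures start without mast cells and end on day 4, well before that happens, so heparin and isotype-based gates are unnecessary. We will apply Fc block as usual, select live single cells, place each boundary at the upper edge of the corresponding FMO, and compare lineage-negative percentages between lots across replicate cultures.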